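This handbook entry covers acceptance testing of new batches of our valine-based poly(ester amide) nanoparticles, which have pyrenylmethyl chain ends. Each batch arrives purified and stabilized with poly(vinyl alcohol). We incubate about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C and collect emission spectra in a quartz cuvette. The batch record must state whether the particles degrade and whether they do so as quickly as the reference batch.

1. Measure the intact batch first and look for a rise from that baseline. Expect I_III/I_I near 0.61, already water-like, climbing to about 0.67–0.69. The familiar drop on leaving an oily core does not apply.
2. Excite at 339 nm, scan 350–450 nm, and take R = I(387 nm)/I(376 nm). Check the maxima, which shift slightly, and hold the temperature constant so that readings are comparable.
3. Hydrolyse a portion in 2 mM NaOH for 24 hours at 37 °C. Experience with this assay is limited, and this confirms direction and range.
4. Scan immediately after adding enzyme to exclude a mixing artefact, then every few minutes, because this polymer may peak in about an hour. Continue until R settles.
5. Record degradation if R gains roughly 0.03–0.08 while an enzyme-free control stays level.
6. Compare batches by time to the maximum. R can later retreat towards 0.65, making single readings ambiguous.
7. Report neither percent degraded nor recovery, because breakdown continues past the peak. Confirm particle loss by light scattering.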